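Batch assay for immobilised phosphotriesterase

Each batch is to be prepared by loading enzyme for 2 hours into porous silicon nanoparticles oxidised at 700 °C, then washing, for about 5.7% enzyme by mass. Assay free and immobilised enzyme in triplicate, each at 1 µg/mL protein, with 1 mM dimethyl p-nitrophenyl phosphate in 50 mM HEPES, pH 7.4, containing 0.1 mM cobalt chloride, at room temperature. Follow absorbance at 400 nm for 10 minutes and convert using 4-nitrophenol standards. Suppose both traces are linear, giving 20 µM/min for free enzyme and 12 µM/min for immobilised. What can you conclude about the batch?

At 1 µg/mL protein, rates of 20 and 12 µM/min correspond to specific activities of 20 and 12 µmol/min per mg of enzyme. Ten minutes consumes 20% and 12% of the substrate, leaving at least 0.8 mM, and the linear traces support treating both as initial rates.

Some nitrophenol could come from hydrolysis by the cobalt-containing buffer or the particle surface. To account for even a tenth of the immobilised rate, this would need to reach 1.2 µM/min, equivalent to a substrate half-life of roughly ten hours. This triester is far more stable than that at pH 7.4 and room temperature, and 0.1 mM free cobalt is a poor catalyst. At 5.7% loading, the assay contains only about 17 µg/mL of carrier, whose surface after oxidation is essentially silica and has little hydrolytic activity under these conditions. An empty-particle blank should therefore be nearly flat.

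The particles also absorb and scatter at 400 nm. At this concentration they should add a small, steady offset that drops out of the slope. The 120 µM of product formed gives roughly 1.5 absorbance units over a 1 cm path, far more than any plausible drift from settling or dissolution in ten minutes.

The batch is therefore catalytically active, retaining about 60% of the free enzyme's specific activity under these conditions. That is 12 U per mg of protein, or about 0.68 U per mg of loaded particles, with one unit defined as 1 µmol/min. This apparent activity is suitable for comparing batches, although it does not distinguish whether the 40% shortfall arises from inactivated enzyme, restricted substrate access or altered kinetics within the pores.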